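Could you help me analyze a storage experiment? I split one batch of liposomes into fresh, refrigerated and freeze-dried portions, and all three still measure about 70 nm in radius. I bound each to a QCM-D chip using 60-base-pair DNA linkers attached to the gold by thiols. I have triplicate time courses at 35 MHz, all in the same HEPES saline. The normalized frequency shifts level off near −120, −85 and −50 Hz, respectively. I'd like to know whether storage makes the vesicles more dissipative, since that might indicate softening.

Fit each binding curve to ΔD = a|Δf|^0.85 and compare the treatments by a.

This matters because your portions bound in such different amounts. For vesicles on linkers, |Δf| is proportional to coverage, but hydrodynamic interactions make ΔD grow more slowly. The usual ratio, ΔD/|Δf|, therefore varies as about |Δf|^−0.15. Your freeze-dried portion would look nearly 15% more dissipative than the fresh one even if the vesicles were identical. Extending a straight line to zero would barely help, since the ratio has no reachable limit and the intercept moves with the fitted range.

1. Export every run with the same overtone and frequency normalization. Set both signals to zero after the linkers are in place and just before the liposomes bind. Any leftover offset will distort the power law.
2. Keep the data from where both signals clearly exceed noise and drift until binding levels off. Bin them by |Δf| so that the many plateau readings do not control the fit.
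3. Plot ln ΔD against ln |Δf| and fit each slope, β, freely. You should see straight lines with slopes close to 0.85.
4. Fix one β for all nine runs, using 0.85 unless they support another common value. For each run, average ln ΔD − β ln |Δf| across the bins and exponentiate to obtain a.
5. Make sure ΔD/|Δf|^β is flat against |Δf|, and that a stays the same in a shared window ending below 50 Hz. If the treatments need different exponents, their prefactors cannot be compared, so read off ΔD at one shift, such as 40 Hz.
6. Report a with its replicate scatter, exponent, units and fitted range.

A higher a after storage means more dissipation at equal frequency shift. Your matched size, linker and buffer make softening a plausible explanation, but a remains an empirical index and does not give an elastic modulus.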